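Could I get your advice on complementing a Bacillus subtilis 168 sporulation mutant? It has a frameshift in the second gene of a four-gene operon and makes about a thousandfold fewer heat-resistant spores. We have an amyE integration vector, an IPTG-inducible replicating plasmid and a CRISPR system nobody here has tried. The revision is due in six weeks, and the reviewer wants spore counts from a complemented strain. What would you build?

I'd put a single copy of the wild-type gene at amyE, driven by the operon's own promoter. That preserves the timing and compartment of expression, which an IPTG plasmid could get wrong.

Fuse the promoter region (usually about 300 bp upstream of gene one, including known regulatory sites) to gene two with its ribosome binding site. Sequence it, linearise and transform the mutant. Confirm double crossover by PCR and loss of the halo on iodine-stained starch plates. Allow two to three weeks.

For the counts:

- Compare wild type, mutant, mutant with empty vector and the complemented strain, using three independent cultures each.
- Sporulate in Difco sporulation medium for 24 to 48 hours at 37°C.
- Plate dilutions before and after 20 minutes at 80°C, and report spores per ml and percentage survival.

Build a version carrying genes two to four at the same time, because frameshifts can reduce downstream expression and you won't have time to start again. If only that version rescues, polarity is likely, and a construct with just genes three and four will test whether gene two matters itself.

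If neither rescues, repair the frameshift in place to test for a second mutation elsewhere. That is the only job I'd try the CRISPR system for on this deadline.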